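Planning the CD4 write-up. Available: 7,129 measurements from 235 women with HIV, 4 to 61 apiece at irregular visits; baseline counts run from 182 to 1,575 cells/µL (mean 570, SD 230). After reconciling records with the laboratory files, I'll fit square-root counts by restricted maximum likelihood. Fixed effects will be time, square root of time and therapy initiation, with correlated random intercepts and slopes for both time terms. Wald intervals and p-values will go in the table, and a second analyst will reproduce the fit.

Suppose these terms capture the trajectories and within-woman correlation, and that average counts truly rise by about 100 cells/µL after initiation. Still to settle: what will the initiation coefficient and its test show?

Your coefficient will be in square-root units, so the first job is to convert the expected rise. Going from 570 to 670 cells/µL takes the root from 23.9 to 25.9, a step of 2.0. If women typically start therapy nearer 350, the same rise gives about 2.5. The mean of the roots differs a little from the root of the mean, but with your spread that changes the step by only a few percent.

For precision, you have about 30 measurements per woman. As a rough assumption, take a residual SD of 3 root units, equivalent to about 140 cells/µL. A woman with 15 visits on each side of initiation gives a before-and-after difference with a standard error near 1.1. If 150 to 235 women contribute, that falls to about 0.07 to 0.09. Initiation overlaps with both time terms and visits are unbalanced, so allowing a two- to threefold increase gives roughly 0.15 to 0.3.

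One concern is that the square root may leave skewed errors and undermine the Wald inference. However, the baseline range transforms to about 13.5 to 39.7 around a centre near 23.5, which suggests only mild asymmetry, and much of that spread belongs to the random intercepts. More importantly, the estimate pools information across 235 independent women, so its sampling distribution should be close to normal even if the residuals are not. With the trajectories and correlation captured, the standard error would have to be understated at least threefold to threaten significance. Leftover skew will not plausibly do that.

Expect a positive initiation coefficient of about 2 square-root units, perhaps up to 2.5, with an illustrative 95% interval of 1.6 to 2.4 and p well below 0.001. The Wald results are fine for the table. Label the scale, and add that this corresponds to about 100 cells/µL at a typical count.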